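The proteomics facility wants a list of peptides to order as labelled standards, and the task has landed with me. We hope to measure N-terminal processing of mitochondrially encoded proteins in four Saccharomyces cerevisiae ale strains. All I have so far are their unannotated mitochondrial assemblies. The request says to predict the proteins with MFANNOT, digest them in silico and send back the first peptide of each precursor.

Everything in this order depends on residue one being right. If I run MFANNOT under table 3, it can take an upstream AUA in the AT-rich flank as the start. I could then buy a standard for a peptide the cell never makes, and we might interpret its absence as cleavage of a leader.

So the boundaries must come from a `-g 4` run, which avoids AUA starts and leaves stop codons unchanged. I can't digest that run's proteins, though. Leucine in place of threonine at CUN, or isoleucine in place of methionine at AUA, would give the wrong peptide masses.

My order of work is therefore to annotate with table 4, join the exons, translate with table 3, label the records accordingly and only then digest.

I'll check each precursor for an AUG start, correct splicing and agreement with the curated S. cerevisiae N-terminus. The facility's search database needs these same sequences. If we ever obtain direct evidence of initiation elsewhere, I'll revise that gene, but a software prediction alone won't justify an order.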